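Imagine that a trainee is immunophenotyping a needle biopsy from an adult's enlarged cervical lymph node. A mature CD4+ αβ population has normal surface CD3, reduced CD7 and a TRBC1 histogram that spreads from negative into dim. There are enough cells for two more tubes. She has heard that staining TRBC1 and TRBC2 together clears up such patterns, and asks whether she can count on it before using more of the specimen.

**1. Can she rely on dual staining?**

Yes. It resolves the spurious dim subsets produced by TRBC1 alone. These occur in both benign and neoplastic samples, so her present histogram establishes neither a clone nor an isoform.

**2. How should she perform and read it?**

She should put both antibodies in her T-cell tube and run a normal control, retitrating if it separates poorly. She should collect about 100,000 cells and gate the CD4+ CD7-low αβ population, at least 200 events, without consulting TRBC staining. She then divides TRBC2-positive by TRBC1-positive events. Below 0.18 means TRBC1 restriction, and above 5.7 means TRBC2 restriction. If the cells are faint or negative for both, she should exclude γδ and NK cells and use the last tube to stain both isoforms in the cytoplasm.

**3. What should she conclude?**

A polytypic result means that she should not call a clone. Restriction demonstrates a clone, which may or may not be malignant. In that case, she should report its isoform, size and phenotype for interpretation with the node's morphology and clinical findings.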